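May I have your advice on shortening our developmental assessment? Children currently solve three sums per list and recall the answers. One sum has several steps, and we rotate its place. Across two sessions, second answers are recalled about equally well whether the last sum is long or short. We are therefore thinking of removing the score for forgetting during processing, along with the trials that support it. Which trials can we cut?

Keep them until you have redone that comparison. When your last sum is long, the second is always short. When it is short, half the second sums are long, and children recall long-sum answers worse even without extra waiting. About half that cost is therefore offsetting any forgetting.

For second answers, compare short-short-long lists with long-short-short lists to estimate forgetting. Compare short-long-short with long-short-short to estimate the own-sum cost. Both comparisons also change the first sum, so confirm with independently varied lengths before abandoning the score.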